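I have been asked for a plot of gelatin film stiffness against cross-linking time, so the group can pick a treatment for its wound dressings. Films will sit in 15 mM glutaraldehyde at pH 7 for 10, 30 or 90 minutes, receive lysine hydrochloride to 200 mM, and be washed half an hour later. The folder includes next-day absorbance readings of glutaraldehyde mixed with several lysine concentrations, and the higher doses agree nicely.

My time axis depends on how soon cross-linking stops, which next-day readings cannot tell me. Each mole of lysine hydrochloride carries a mole of chloride, and salt can slow the reaction. In dilute buffer, color may develop fastest around 50 mM and more slowly at 200 than at 20 mM. A lingering quench would distort my shortest treatment most.

Before making films, I will test pH-adjusted lysine at 20, 50, 100, 150 and 200 mM in our gelatin-free bath. I will also run 50 mM plus 150 mM NaCl, since slowing there would implicate salt.

I need blank-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. Dividing by the high doses' shared final absorbance gives apparent conversion. Whichever dose leads at washing time becomes my quench.

Even then, roughly a quarter may remain unconverted, so I must count quenching as exposure. Color is indirect and the 50 mM figure has little evidence behind it, so I will confirm that washed films stop stiffening before plotting anything.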